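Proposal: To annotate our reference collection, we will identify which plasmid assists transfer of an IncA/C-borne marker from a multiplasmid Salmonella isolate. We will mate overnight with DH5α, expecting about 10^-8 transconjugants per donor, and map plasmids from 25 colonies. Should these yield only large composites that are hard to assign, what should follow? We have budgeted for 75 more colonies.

Review: Both rounds would rely on one strain to capture an infrequent event. Such selection can pick up rearranged molecules, and which kinds emerge may depend on the recipient, even among recA⁻ strains. More DH5α colonies could thus repeat the composites, leaving simpler, more informative products out of your annotation. The effect is unexplained and reports from other labs are mixed, so test for it.

Spend the 75 colonies equally on counterselectable DH5α, HB101 and a non-K-12 strain, mated in parallel with four donor cultures. Score the marker and all replicons by recipient. Transform each product into one plasmid-free host, then re-mate into common and original recipients. Much faster transfer would suggest an initial rare rearrangement, and none would suggest a missing helper. Before annotating that helper, test the original plasmid alone, with it, and with a transfer-defective version.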